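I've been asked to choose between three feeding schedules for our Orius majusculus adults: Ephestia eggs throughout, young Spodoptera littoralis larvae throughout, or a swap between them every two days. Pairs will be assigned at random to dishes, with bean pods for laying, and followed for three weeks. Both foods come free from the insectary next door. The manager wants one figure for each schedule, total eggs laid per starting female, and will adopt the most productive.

The swapping schedule makes me pause over whether I need to count larvae. With moth eggs every other period, these adults remove only about a third as many larvae per larval period as they would with nothing else to eat. That matters whenever someone turns days on offer into an amount eaten or a dose received. For that job I would need removal counts, and to credit the larvae with any benefit I would need a group alternating eggs with no prey.

But I am making neither claim. The manager is choosing a whole schedule by its egg output, which I will measure directly. If the bugs ignore most of the larvae, whatever that does to laying is already in the total. Knowing how many larvae disappeared could not change the ranking.

So the ordinary comparison will do. I'll supply food in surplus, replace pods on the same days in all groups, and keep females that die early in the denominator. I'll report mean eggs per starting female with confidence intervals and recommend the most productive schedule.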